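To learn whether a protein shifts a fly's activity between day and night, researchers overproduce it in clock cells and compare the flies with their parental strains. Yet unrelated proteins can cause the same shift, possibly by burdening the cells. A control with no extra protein confuses what one protein does with what any would do. Keep this in mind for requests like the following.

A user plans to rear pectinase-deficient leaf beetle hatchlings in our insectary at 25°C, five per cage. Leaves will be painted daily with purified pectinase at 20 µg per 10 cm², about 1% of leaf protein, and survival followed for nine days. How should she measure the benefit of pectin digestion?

Her treatment also supplies a substance along with an activity, and omitting both credits the activity with whatever the substance does. Buffer-fed larvae would be her parental strains. Here, though, extra protein helps. These larvae struggle to open cell walls, so a little protein on the surface is probably a valuable meal. Even boiled enzyme partly rescues them, and comparison with buffer alone exaggerates catalysis.

We recommend four groups with the same wetting agent: buffer, active enzyme, boiled enzyme confirmed inactive, and serum albumin, with all proteins at equal mass. Plan for both protein controls to give intermediate survival, say 65% between 40% and 90%. That takes about 60 larvae per group, more if cage mates share fates. Measure catalysis as active against boiled enzyme, and the general protein benefit as albumin against buffer.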